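A mouse sleeps less after you silence some neurons, so those neurons must promote sleep. That reading can be quite wrong. Ivermectin, which silences cells carrying an engineered channel, also keeps mice awake at high doses when they have no working channel. Compare it only with vehicle, and the neurons get the credit.

Now take nifedipine, a calcium channel blocker. In some fibroblasts it raises calcium by itself, possibly through a calcium-sensing receptor. Start recording after preincubation, and the unseen rise can make the next response look blocked. In both cases, the drug has a second way of reaching the measurement.

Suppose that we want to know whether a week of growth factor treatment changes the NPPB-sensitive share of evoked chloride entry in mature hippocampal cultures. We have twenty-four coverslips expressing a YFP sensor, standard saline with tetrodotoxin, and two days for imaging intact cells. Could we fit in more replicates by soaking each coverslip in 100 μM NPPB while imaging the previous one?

Notice that nobody would be watching while the drug acts alone. Like ivermectin, NPPB moves the readout unprompted, and as with nifedipine, the soak would hide it. The direction is something you have to be told: the chloride signal rises. NPPB depolarizes these cells by about 10 mV, which probably draws chloride in by unblocked routes. We could mistake a difference in starting level for a difference in block, or write off the high baseline as acidification. More replicates would only tighten the error bars around that mistake.

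So build the timetable around the fact that blocking a chloride pathway can raise chloride. Give every coverslip a drug-free baseline and three to four recorded minutes in NPPB. Report that shift separately, and measure responses from the new level. Reserve coverslips from both groups for a repeat in about 8 mM external chloride, substituted with gluconate, where true influx should disappear. And book a current-clamp session to measure voltage under blocker, agonist and both, before anyone attributes the rise to pH.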